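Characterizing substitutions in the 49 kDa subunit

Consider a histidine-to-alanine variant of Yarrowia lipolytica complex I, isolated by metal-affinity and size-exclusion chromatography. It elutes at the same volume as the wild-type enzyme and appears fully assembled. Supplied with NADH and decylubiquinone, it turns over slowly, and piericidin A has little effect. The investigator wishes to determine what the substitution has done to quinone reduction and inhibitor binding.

These observations cannot distinguish a slow, resistant enzyme from an inactive one contaminated with NDH2. This piericidin-insensitive alternative dehydrogenase co-purifies in unpredictable amounts, so neither chromatography nor a constant correction ensures a specific assay. Specificity comes from deamino-NADH, which complex I oxidizes readily and NDH2 scarcely at all.

Variant and wild type are assayed at 0.5 µg/mL in lipid-supplemented buffer at 32 °C, with 200 µM each of deamino-NADH and decylubiquinone. Each reaction is repeated with 1 µM piericidin A, and the whole set is repeated with NADH. From the linear change in A340 − A380:

Activity (µmol/min/mg) = |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path in cm × enzyme in mg/mL)

Inhibited wild type with deamino-NADH defines the background. If the variant rises above this level only with NADH, its apparent activity points to NDH2. True resistance requires a deamino-NADH rate well above background despite piericidin, followed by a confirming titration.

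Rates near background should be left unnormalized, with complex I content stated separately, because dividing by low content creates the appearance of residual activity.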